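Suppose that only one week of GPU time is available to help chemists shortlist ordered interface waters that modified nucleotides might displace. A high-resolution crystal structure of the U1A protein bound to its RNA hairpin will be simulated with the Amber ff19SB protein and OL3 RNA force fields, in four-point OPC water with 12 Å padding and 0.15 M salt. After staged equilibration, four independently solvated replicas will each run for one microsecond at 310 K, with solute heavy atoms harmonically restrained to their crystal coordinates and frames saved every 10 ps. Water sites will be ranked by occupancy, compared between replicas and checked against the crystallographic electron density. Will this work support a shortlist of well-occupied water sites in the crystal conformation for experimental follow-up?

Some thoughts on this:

Restraining the solute's heavy atoms holds the interface cavities in their crystal shapes, which can make waters look more ordered than they would in a flexible complex. That would matter for claims about solution dynamics or displacement free energies. Here, though, the request is for well-occupied sites in the crystal conformation, so the restraints match the question. They also prevent RNA drift from smearing out real sites.

Could a site look full simply because a water was trapped there during setup, or empty because none could enter? Most interface waters exchange within picoseconds to tens of nanoseconds, so a microsecond allows many visits, and 100,000 frames per replica sample occupancy amply. A sealed cavity could exchange more slowly, but independent solvation gives different starting arrangements, and the electron density provides an outside check. A trapping artefact would probably appear as disagreement between replicas or with the map.

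Force field bias could be shared by all four replicas, but ff19SB, OL3 and OPC are a suitable combination, and the density comparison addresses this too. Simulating at 310 K may weaken marginal sites seen in a colder crystal, which costs little when the aim is to find the best occupied ones. High occupancy doesn't guarantee that displacement improves binding, but that is what the chemists' follow-up will test.

That leaves the time budget. The U1A binding domain has about a hundred residues and the hairpin about twenty nucleotides, so with 12 Å padding I expect a few tens of thousands of atoms. Four microseconds in seven days requires about 570 ns per day in total, which is realistic for a system this small on a current fast GPU. Occupancies around a restrained solute should also settle well before each run ends.

I see no reason to change the plan. It is very likely to deliver a defensible shortlist of well-occupied water sites in the crystal conformation, so run it as described.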